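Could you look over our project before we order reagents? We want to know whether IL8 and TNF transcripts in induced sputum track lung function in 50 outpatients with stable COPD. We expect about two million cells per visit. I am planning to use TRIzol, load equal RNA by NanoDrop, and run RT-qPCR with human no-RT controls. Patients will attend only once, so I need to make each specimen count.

Change the extraction first. Sputum RNA prepared in the usual way contains bacterial DNA, and even a genomic DNA eliminator column leaves enough to give a PCR band. Your NanoDrop would count it as RNA, and your human no-RT controls would give no warning.

Please do not rely on DNase with single-visit specimens. Clearance can require six rounds and consume a third to half of the total nucleic acid. It also leaves higher Ct values than the following procedure, with RNA damage the likely reason.

1. Order RNeasy Plus Mini and a mixture of 0.5 and 1.0 mm ceramic beads. Adding beads to TRIzol still leaves you needing several digestions, as it does with Direct-zol or TriPep. Glass beads of 3 mm also leave DNA.
2. Split each specimen into aliquots of one million cells, and add the kit's recommended volume of lysis buffer.
3. Vortex with the beads for 5 minutes.
4. Spin at 12,000 × g for 1 minute.
5. Put the supernatant through the kit's eliminator column, and purify RNA from the flow-through, omitting DNase.
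6. Screen your polymerase without template, since some commercial enzymes carry bacterial DNA.
7. Run universal bacterial PCR on RNA that has not been reverse transcribed. Include an extraction blank, which should be negative, and RNA spiked with bacterial DNA, which should be positive.

This extraction takes bacterial DNA below detection by endpoint PCR. The leading explanation is that beads rupture bacteria that outlast the buffer, while a less likely one is that they simply homogenise the sticky lysate.

Bacterial RNA can still inflate your readings, so normalise IL8 and TNF to validated human reference genes before relating them to lung function. Take band-free extracts straight to cDNA, and reserve DNase for any that show a band when the blanks are clean.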